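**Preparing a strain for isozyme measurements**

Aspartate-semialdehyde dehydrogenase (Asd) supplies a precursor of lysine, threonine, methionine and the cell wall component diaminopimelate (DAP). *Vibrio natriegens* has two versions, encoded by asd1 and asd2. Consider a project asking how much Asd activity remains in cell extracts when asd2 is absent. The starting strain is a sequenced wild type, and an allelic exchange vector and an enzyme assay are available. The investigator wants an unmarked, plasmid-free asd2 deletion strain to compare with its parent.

Most people would simply delete the gene on ordinary medium and leave any complementation until later. Here that is the right choice.

The order matters when an edit removes the last enzyme for a step in DAP synthesis. Added DAP does not seem to rescue such mutants of *V. natriegens*, so a complementing gene should already be in place. Poor import is the suspected reason, although it has not been measured. This project starts from the wild type and leaves asd1 untouched. Because asd1 supports growth alone, neither a helper plasmid nor DAP is needed.

1. Confirm from the genome sequence that asd1 is intact, and choose homology arms unique to the asd2 region.
2. Join the arms in the exchange vector to make an in-frame deletion that spares neighboring genes. Sequence the insert.
3. Transfer the vector into the wild type and select integrants on the usual salt-supplemented medium with the appropriate antibiotic.
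4. Purify an integrant, grow it without antibiotic, and apply the vector's counterselection to recover cells that have lost the backbone.
5. Screen colonies by PCR with primers outside both arms. Expect a mixture of deletions and restored wild-type alleles. A screen for DAP dependence would reveal nothing, since both types still make DAP.
6. Sequence the deletion junction, confirm loss of the vector marker, and freeze several independent isolates.
7. Grow mutant and parent in the same medium, harvest at the same growth phase, and measure Asd activity per milligram of protein in replicate extracts. Divide the mutant value by the parental value to obtain the fraction remaining.
8. If the strains differ, reintroduce asd2 to check that the difference follows the gene.

Revisit the order of work only if the project later calls for removing asd1 from this mutant. That edit would eliminate the remaining activity, so a working copy should be introduced first.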